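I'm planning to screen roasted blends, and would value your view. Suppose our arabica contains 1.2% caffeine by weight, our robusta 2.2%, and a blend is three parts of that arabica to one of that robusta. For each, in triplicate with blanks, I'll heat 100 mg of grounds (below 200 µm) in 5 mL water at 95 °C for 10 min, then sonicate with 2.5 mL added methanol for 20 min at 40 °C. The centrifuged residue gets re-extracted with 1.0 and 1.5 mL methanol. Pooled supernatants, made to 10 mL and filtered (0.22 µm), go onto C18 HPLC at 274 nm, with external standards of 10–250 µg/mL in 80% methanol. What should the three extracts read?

The blend contains 0.75 × 1.2 + 0.25 × 2.2 = 1.45% caffeine, and 100 mg in 10 mL turns each 1% into 100 µg/mL. Could enough stay behind to matter? At most 2.2 mg is dissolving, far below saturation, and hot water followed by three methanol steps should strip such fine grounds almost completely. Ordinary filters bind very little caffeine from roughly 50% methanol. Chlorogenic acids also absorb at 274 nm, but a routine C18 method separates them, so pure standards are suitable. Any bias should be roughly a few percent at most.

Expect about 120 µg/mL for arabica, 220 for robusta and 145 for the blend, all within your calibration range.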